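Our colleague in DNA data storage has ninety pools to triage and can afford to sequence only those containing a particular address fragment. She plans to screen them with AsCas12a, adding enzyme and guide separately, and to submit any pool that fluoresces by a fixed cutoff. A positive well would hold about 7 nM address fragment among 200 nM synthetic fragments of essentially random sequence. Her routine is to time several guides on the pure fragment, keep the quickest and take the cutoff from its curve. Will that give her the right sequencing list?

Timing guides on the pure fragment is what most people would try first, but it risks leaving good pools off the list. Random DNA slows some AsCas12a guides severalfold more than others, so her quickest guide in buffer can be a slow one in the pools. A positive pool could then still be dim at a cutoff taken from the clean curve. Counting decoy sites would not rescue the choice, since guides differ even when those sites should be equally frequent.

She should choose both guide and cutoff with background present.

1. Inspect each seed, the first eight spacer bases. Purine-rich seeds are generally slowed least, and low GC content seems to help, so shortlist those. Avoid pyrimidine-rich seeds, especially uracil-rich ones, and strongly structured spacers.
2. Set up 15 µl reactions in 1× NEBuffer 3.1 with 60 nM AsCas12a, 150 nM guide, 6.7 nM double-stranded address fragment and 200 nM single-stranded DNA fluorophore-quencher reporter. Add guide and target last.
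3. Run every candidate in triplicate with and without 200 nM random 200 bp DNA, with no-target controls for both conditions.
4. Record fluorescence each minute for 16 hours at 37°C. Subtract the controls and take the half-time, when each trace first exceeds half its maximum.
5. Divide the half-time with background by the half-time without to get the slowdown. Rank by the background half-time itself, because that governs how soon a positive pool appears.

The measurement matters even with a good shortlist. The best seeds hold the slowdown to about 1.5-fold, yet a purine-rich seed can still be slowed threefold.

She should screen with the guide that is fastest in background, set the cutoff at a time when its background traces are well past half-maximum, and sequence the pools that stand clearly above the no-target controls at that time.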